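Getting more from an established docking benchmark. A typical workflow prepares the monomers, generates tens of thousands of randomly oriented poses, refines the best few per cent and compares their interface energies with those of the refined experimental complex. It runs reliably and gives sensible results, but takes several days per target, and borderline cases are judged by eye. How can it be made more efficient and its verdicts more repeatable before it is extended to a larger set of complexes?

The biggest gain usually comes from separating the test of scoring from the test of sampling, and running the cheap one first. For each target, refine the experimental complex and generate about 1,000 local perturbations, typically around 3 Å and 8°. If these show no energy funnel, a global search is unlikely to succeed, so record a scoring failure and move on, keeping it in the overall statistics. Keep these native-seeded poses out of the blind ranking.

For the remaining targets, profile where the time goes. If the search dominates, replace random starts with an FFT search such as ZDOCK or PIPER, which takes minutes to hours. If refinement dominates, cluster first and refine a few representatives from each of the top 100 or so clusters. Prepare monomers once, run batches with distinct seeds, and end this screen when the leading clusters stay the same across independent batches. Subsampling your existing runs will show how many poses reproduce your current results at almost no cost. Flexible targets are the exception, and generally benefit more from conformer ensembles than from extra poses.

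For the verdicts, fix the criteria in advance. Grade poses with DockQ, where 0.23, 0.49 and 0.80 mark acceptable, medium and high quality, and report success in the top 1, 5 and 10 clusters. A useful funnel criterion is that at least three of the five best-scoring poses are acceptable or better. Bootstrap the decoys 1,000 times and record how often that holds. You might call above 80% a provisional pass and below 20% a failure, with anything between getting one extra batch before being reported as unresolved.

Bootstrapping and stable clusters cannot rule out basins you never sampled. Even 100,000 random starts can miss deeper false funnels, which flatters the energy function because the native starts inside its own. For fairly rigid targets that pass, spend the saved time on low-resolution replica-exchange docking in four independent runs. Drop the hottest level and clashing poses, then refine the rest exactly like the native, since low-resolution ranking is unreliable. Keep the pass only if the runs populate the same regions and the native basin stays clearly lowest. A clearly deeper false funnel from any search is a failure, and anything else is unresolved.

Before scaling up, run the revised protocol on 10 to 20 finished targets, including borderline ones, and check whether any lost successes reflect poorer sampling or newly found false funnels. Then freeze the software version, settings and thresholds, and report results separately by difficulty and by bound or unbound starting structures.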